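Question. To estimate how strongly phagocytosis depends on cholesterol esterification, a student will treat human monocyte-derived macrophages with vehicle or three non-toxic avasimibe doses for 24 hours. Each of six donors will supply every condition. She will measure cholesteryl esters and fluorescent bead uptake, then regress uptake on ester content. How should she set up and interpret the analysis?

Model answer. Donor variation is the familiar concern, but every donor supplies every condition, so comparisons can be made within donors. The deeper difficulty is that all the experimental variation in the predictor comes from one compound. As its dose rises, intended and unintended actions can grow together, and no regression can separate causes that never vary separately. Ester content may simply be a gauge of avasimibe exposure. A tight fit could then assign to esterification an effect that belongs to another pathway.

Limited evidence identifies such a pathway in activated human CD4+ T cells, where avasimibe also suppresses glucosylceramide synthase (GCS), with a rise in plasma membrane ceramide and a fall in hexosylceramide. Whether her macrophages respond likewise needs checking before the slope is interpreted.

She should add both lipids and free cholesterol to her measurements, and express each donor's hexosylceramide/ceramide ratio relative to vehicle. Values consistently below one suggest reduced GCS activity, even without a ceramide rise. If the lipids and a lysate assay of GCS are unchanged, this confound is unlikely.

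She should also vary the pathways independently, using pactimibe for similar ester depletion and eliglustat for selective GCS inhibition. Agreement with the less selective GCS inhibitor D-PDMP would not suffice. The main analysis then compares each drug with vehicle within donors. It supports esterification if pactimibe mimics avasimibe, leaving sphingolipids alone, and eliglustat does not.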